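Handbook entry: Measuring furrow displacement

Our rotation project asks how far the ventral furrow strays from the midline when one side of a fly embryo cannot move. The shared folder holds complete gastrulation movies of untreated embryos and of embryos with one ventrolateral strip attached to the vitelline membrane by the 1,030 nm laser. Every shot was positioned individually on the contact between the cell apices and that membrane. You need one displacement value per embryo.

The standard analysis treats the strip as fixed and measures the final furrow position. That misleads when shots land 2–5 μm inside the cells, because such strips let go after initially resisting. These shots were all placed on the contact with the membrane, where bonds last through invagination, so use the standard analysis.

1. Locate the ventral midline before movement starts. The furrow cannot serve as a landmark later, because its displacement is what you are measuring.
2. Inspect a kymograph crossing the strip, as for any anchored embryo. Tension can tear tissue from a properly made site, which would appear as renewed ventral travel.
3. Measure from the original midline to the furrow centre when invagination ends. An intact strip is still acting then, so there is no reason to shorten the movie.
4. Give displacement toward the strip a positive sign. This is the expected direction, and the convention lets you pool left and right treatments.
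5. Report the values alongside those of untreated embryos, which show how much offset arises without a restraint.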